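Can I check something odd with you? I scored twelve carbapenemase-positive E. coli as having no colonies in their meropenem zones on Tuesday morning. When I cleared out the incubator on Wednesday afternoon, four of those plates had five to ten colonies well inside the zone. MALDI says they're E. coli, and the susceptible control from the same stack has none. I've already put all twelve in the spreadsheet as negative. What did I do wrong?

You just called them negative too early. Colonies inside a meropenem zone can take about 40 hours to show, at least in OXA-48-like producers, so a clear overnight zone is undetermined. Yours are either slow-growing resistant subpopulations or survivors that grew as the meropenem decayed. The clean control favours the former without proving it, since carbapenemases can destroy the drug locally.

1. Relabel Tuesday's entries as undetermined and add Wednesday's in a separate column, with incubation times. Mark the four as screen-positive but unconfirmed, and those still clear as screen-negative, which doesn't exclude heteroresistance.
2. Streak a few inner colonies from each onto fresh meropenem agar at a concentration that inhibits the parent, and freeze some promptly, since resistance can fade.
3. Compare their MICs with the parents'. A reproducible rise of fourfold or more supports a resistant subpopulation, while no change suggests survivors or reversion.
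4. Repeat all twelve and the control with planned readings at 18 and 40 to 48 hours, then confirm positives by population analysis.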